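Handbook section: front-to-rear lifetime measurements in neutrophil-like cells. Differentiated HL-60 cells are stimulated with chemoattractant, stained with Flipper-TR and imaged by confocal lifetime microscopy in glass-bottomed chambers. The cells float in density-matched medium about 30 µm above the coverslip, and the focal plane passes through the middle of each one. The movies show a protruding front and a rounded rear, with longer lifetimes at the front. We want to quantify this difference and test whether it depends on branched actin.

These cells are floating well above the coverslip, so all the membrane in the image is free. That settles the choice of analysis. In bottom-plane images of cells attached to glass, adhered membrane reads about 0.25 ns shorter than free membrane, and the mixture at the outline creates a 1–2 µm rim even without protrusion. Here there is no adhered membrane to supply that contrast. Compare front and rear directly, keeping the outline pixels and subtracting no rim baseline.

1. Select cells whose front and rear both lie in the focal plane. A tilted cell would give you its flank in place of one pole.
2. Keep temperature, staining time and acquisition settings constant. Temperature affects lipid packing, and longer incubations allow more dye to reach internal membranes.
3. Segment the plasma membrane from the intensity image. Exclude internal vesicles, since their lipid composition gives them different lifetimes.
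4. Mark front and rear arcs from the cell's shape and movement before viewing the lifetime map. This prevents the result from guiding your choice of regions.
5. Pool the photons in each arc and fit both decays with the same model. Use comparable photon counts, because sparse decays give unreliable fits.
6. Calculate τ_front − τ_rear for each cell. Pairing within a cell removes much of the variation in baseline between cells.
7. Repeat with 85 µM CK-666 and with vehicle alone. A difference that depends on Arp2/3-branched actin should weaken with the inhibitor. Record any loss of polarity too, since it affects how the arcs are assigned.
8. Summarise the differences by independent preparation, because cells from one dish share their handling.

Report the result in nanoseconds. A longer lifetime at the front is consistent with higher tension, but lipid composition also contributes, and conversion to tension requires calibration in these cells.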